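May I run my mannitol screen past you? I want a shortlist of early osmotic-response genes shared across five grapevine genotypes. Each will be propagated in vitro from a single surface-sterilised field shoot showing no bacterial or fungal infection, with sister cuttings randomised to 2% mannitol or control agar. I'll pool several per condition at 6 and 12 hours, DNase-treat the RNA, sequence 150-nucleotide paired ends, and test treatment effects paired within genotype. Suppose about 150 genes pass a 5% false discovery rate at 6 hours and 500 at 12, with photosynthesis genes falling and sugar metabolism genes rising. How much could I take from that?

Mannitol works by lowering the water potential of the agar while entering the plant only slowly. At 2% you have about 110 mM, which is roughly an extra −0.27 MPa, so this is a mild stress that the cuttings should feel well within six hours.

I do wonder about endophytes, since surface sterilisation leaves internal microbes alive and some can feed on mannitol. To mislead you, though, they would have to deplete it or multiply enough to provoke a plant response within half a day. You have 20 grams per litre and visibly clean cultures, so both are unlikely. Sister cuttings also carry much the same residents into each arm, and pairing within genotype accounts for that background. I wouldn't change the design for it.

I think you could take those results as the shortlist you wanted. Going from 150 to 500 genes fits a developing response, and falling photosynthesis transcripts with rising sugar metabolism fit reduced carbon fixation and osmotic adjustment. You'd expect no more than about 8 and 25 false discoveries, respectively, on average. Your five genotypes are the replicates, so the test favours responses they have in common, although the pools won't support claims about differences between them. I'd put first the six-hour genes that move the same way in all five and persist at twelve hours, and keep the transient ones as candidates for early signalling.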